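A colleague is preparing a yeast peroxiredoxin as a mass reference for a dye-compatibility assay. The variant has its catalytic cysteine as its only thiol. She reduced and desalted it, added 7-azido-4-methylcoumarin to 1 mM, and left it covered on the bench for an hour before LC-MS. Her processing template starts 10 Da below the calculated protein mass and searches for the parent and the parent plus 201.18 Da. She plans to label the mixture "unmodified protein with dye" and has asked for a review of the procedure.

The template could approve this sample even if much of the protein had changed. An aryl azide at millimolar concentration can modify a reactive cysteine in an hour at room temperature, with neither copper nor alkyne present. Her search would miss both likely products, since one has a different added mass and the other lies below her window. She should revise the procedure as follows.

1. Keep the reduced protein as the 0 Da reference, but do not presume that it is the main species.
2. Replace the +201.18 Da entry with the sulfenamide. Attack by the thiol releases nitrogen, so the shift is 201.18 − 28.01 = +173.17 Da. An adduct retaining the azide is not expected.
3. Lower the window to about 100 Da below the parent and add sulfur loss at −32.06 Da. Check calibration well enough to tell this from dehydroalanine at −34.08 Da.
4. Run protein with solvent alone, and run thiol-blocked protein with the azide, measuring shifts in the latter from the blocked mass. Products that need the free thiol should be missing from both.
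5. Reinject with milder ion-source settings. The origin of the sulfur-loss species is unresolved, but if it declines while the adduct increases, gas-phase fragmentation is likely. Counting only the adduct would then underestimate modification.
6. Follow the reaction over time at the concentration the assay will use, recording all three species.
7. For a reference containing an unreactive fluorophore, substitute 7-amino-4-methylcoumarin and confirm the protein mass. The azide is also a poor stand-in for a finished triazole probe, which no longer has that group.

These assignments rest on limited evidence and general thiol–azide chemistry. They tell her where to look, but not how large the peaks will be, and they should not be assumed for alkyl azides, ordinary cysteines or micromolar dye.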